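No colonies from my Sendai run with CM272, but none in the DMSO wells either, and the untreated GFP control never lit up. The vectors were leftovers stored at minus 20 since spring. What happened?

The vectors almost certainly lost their infectivity in storage. Sendai is an enveloped virus that needs to stay at minus 80, and months at minus 20 can ruin it, especially in a frost-free freezer or after a previous thaw. The GFP control should have been visible within 24 to 48 hours, so the run failed at delivery and tells you nothing about CM272.

Replace the vectors, including the GFP, as raising the MOI is unlikely to rescue them. Before opening the new reprogramming kit, put fresh GFP vector on your fibroblasts at an MOI of 3 to 5, with the old stock alongside if any remains. Green cells with only the fresh stock confirm the diagnosis in two days. If both stay dark, check the microscope with a known fluorescent sample and recheck the volume against the lot's titre. Then try an easily transduced line such as BJ. If only that lights up, thaw an earlier passage of your fibroblasts and test for mycoplasma.

Leave CM272 out of the rerun, because it can abolish colony formation even with good Sendai. It switches on interferon genes, which probably stop the vector replicating its RNA. Pretreatment and washout may not avoid this.

Use actively dividing cells, ideally below passage 6 and about 30 to 60% confluent. With CytoTune 2.0, start at MOIs of 5, 5 and 3 for KOS, c-Myc and Klf4, and change the medium after 24 hours. Some cell death over the next couple of days is normal. Check GFP at 48 hours, and stop there if it is dark. Otherwise, replate on day 7, switch to iPSC medium on day 8 and expect colonies to emerge from around day 12, ready to pick at three to four weeks.

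If you want CM272's boost, use episomal plasmids instead and treat after transfection, starting at 200 nM for 48 hours with matched DMSO wells. First titrate it on untransduced fibroblasts from roughly 25 to 500 nM and choose a dose that leaves growth near normal.

Put the new vectors straight into the minus 80, and plan enough wells to use each tube on its first thaw, since refreezing also costs titre.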